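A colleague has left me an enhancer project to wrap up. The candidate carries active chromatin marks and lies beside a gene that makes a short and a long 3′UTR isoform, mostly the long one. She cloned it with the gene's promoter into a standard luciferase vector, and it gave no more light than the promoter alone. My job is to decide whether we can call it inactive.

I can't call it yet. The vector's SV40 polyadenylation site processes nearly every transcript, hiding any enhancer that improves cleavage at a weak site. I'll remake both plasmids, replacing SV40 entirely with about 100 bp around the gene's proximal site. If the enhancer now raises normalized output, I'll suspect processing and check that read-through falls. Then I'll perturb the endogenous enhancer, with and without stimulation, and measure isoforms alongside total mRNA. Evidence for this mechanism is narrow, so today's entry reads "no detected transcriptional enhancement, processing untested."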